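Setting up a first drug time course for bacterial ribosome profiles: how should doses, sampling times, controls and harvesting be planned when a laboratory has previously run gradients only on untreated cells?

Start with one dose that roughly halves growth rate, chosen from growth curves in your usual medium and flasks.

- Split one culture at OD600 0.15 to 0.2. Sample drug and vehicle at about 10 minutes for translation effects and early precursors, and one to two doublings for accumulated assembly defects.
- Fill a six-bucket rotor by adding time zero and a positive control, such as sublethal chloramphenicol.
- Don't assume an unrelated antibiotic makes a clean negative control. In cold-grown E. coli, about one doubling in vancomycin can give a precursor-like peak near 40S, possibly through lysis, so watch for falling OD.
- Take about 50 ml per sample, pour over ice, pellet cold and flash-freeze. If polysomes matter, filter rapidly and freeze instead. Omit any chloramphenicol pretreatment, which confounds the comparison.
- Keep your usual gradients and load equal A260.

Freeze spare pellets, since treated cultures often yield less. Then repeat the most informative time in three independent cultures, adding half and double the dose. Before calling a peak a precursor, check that it appears early, contains immature rRNA and matures after washout.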